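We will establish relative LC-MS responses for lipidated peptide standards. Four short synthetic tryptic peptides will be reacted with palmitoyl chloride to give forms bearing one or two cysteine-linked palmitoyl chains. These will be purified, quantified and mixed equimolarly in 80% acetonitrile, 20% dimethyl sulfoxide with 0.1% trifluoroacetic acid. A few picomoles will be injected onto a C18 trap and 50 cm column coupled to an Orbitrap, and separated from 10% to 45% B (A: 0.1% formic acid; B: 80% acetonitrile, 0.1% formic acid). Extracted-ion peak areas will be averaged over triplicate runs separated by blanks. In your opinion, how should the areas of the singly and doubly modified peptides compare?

My starting point is that equal amounts give comparable areas only if they reach the source and ionise similarly. A second palmitoyl chain could change ionisation, perhaps severalfold in either direction, but first I need to check that the peptides come off the column.

The gradient ends at 45% B, and B is 80% acetonitrile, so the maximum is only 36% acetonitrile. That suits ordinary tryptic peptides. One C16 chain adds a great deal of retention on C18, often pushing elution to roughly 40–60% acetonitrile, and two chains make a short peptide behave much like a lipid. The gradient probably falls far short for those, and even an 80% acetonitrile wash may not clear them. Clean blanks wouldn't reassure me, because material that stays bound leaves them clean too.

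I also wonder about injecting in entirely organic solvent. Depending on volume and dilution before the trap, singly modified peptides could partly break through. That could distort their areas, but it wouldn't help the doubly modified ones elute.

I therefore expect the doubly palmitoylated peptides to give much smaller areas, most likely no usable peaks, while the singly modified ones appear very late or only in a wash. Those ratios would mostly measure chromatographic recovery. I would switch to a C4 or C8 trap and column, extend the gradient to about 95% organic with isopropanol in B, and compare with direct infusion. Only after confirming complete elution and little carryover would I treat the areas as response factors.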